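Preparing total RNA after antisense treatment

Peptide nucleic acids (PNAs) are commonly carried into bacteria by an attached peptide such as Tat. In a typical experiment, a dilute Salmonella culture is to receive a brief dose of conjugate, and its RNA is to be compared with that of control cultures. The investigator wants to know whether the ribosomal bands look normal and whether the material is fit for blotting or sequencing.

Extract the cells with lysozyme followed by RLT buffer, even if another method serves well for untreated cultures. In dilute Salmonella given 10 μM Tat-PNA, hot formamide extraction yields strongly shifted 23S and 16S bands, and column cleanup does not correct them. The change is easily mistaken for drug action, yet lysozyme and RLT give normal bands after the same treatment.

Treat 4–5 × 10^6 cfu at 10^6 cfu/ml for 15 minutes. Add RNAprotect Bacteria, leave for 10 minutes at room temperature, and centrifuge at 21,100 × g for 20 minutes at 4°C. Incubate the pellet in TE, pH 8.0, containing 0.5 mg/ml lysozyme for 5 minutes at room temperature, with three 5-second vortex pulses. Add 3.5 volumes of RLT, then ethanol to 60%, and purify on miRNeasy columns. The product is adequate for northern blots and RNA-seq.

Water and free Tat do not provoke the shift, so they cannot validate an extraction alone. Beside these controls, run 60–100 ng from each conjugate treatment at its working dose, scrambled included, on 6% polyacrylamide with 7 M urea in 1× TBE, and stain with SYBR Gold.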